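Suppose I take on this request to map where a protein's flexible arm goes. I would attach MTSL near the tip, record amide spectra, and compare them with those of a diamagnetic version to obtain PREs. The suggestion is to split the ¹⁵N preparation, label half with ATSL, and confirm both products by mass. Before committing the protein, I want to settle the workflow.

Everything rests on the reference being sound near the probe. On the phosphopantetheine arm of mACP9, ATSL fails exactly there: several amides, including those with the largest PREs, become pairs that match neither apo nor holo protein. Mass spectrometry still sees one species. Reduced MTSL on the same arm gives single, holo-like peaks. One protein doesn't make a rule, but it is enough to set my starting choice.

So I would label with tenfold MTSL for 16 hours at 20 °C, remove the excess, and complete the paramagnetic work. Then I would add five equivalents of ascorbic acid from a 200 mM stock and allow two hours at 25 °C, avoiding DTT and TCEP, which cleave off the label. With the pH rechecked and the recovered peaks steady, I would measure again.

Any reference, ATSL included, must show single, full-strength HSQC peaks near those of probe-free protein at the same pH and temperature. I'll set aside an aliquot for that overlay and label all the rest with MTSL.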